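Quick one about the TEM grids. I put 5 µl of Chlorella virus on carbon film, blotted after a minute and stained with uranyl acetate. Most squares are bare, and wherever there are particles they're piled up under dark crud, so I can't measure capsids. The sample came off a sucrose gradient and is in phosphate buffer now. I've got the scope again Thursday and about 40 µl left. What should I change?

The crud is most likely uranyl phosphate plus leftover sucrose, and the bare squares suggest hydrophobic carbon.

Glow discharge the grids for about 30 seconds just before use. Adsorb 3 µl for three minutes, touch the grid to three drops of water, then stain for 30 seconds with freshly spun or filtered 2% uranyl acetate. Blot from the edge, leaving a thin film. Without a discharger, pretreat with 0.01% poly-L-lysine and rinse.

Make a second grid with neutral 2% phosphotungstate, which tolerates phosphate, but use one stain for all measurements.

If clumps persist, drop dialyse 15 µl against 50 mM Tris, pH 7.5, for an hour. Prepare that grid before Thursday too, since dried grids keep. Don't filter the virus, as 190 nm capsids are easily lost.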